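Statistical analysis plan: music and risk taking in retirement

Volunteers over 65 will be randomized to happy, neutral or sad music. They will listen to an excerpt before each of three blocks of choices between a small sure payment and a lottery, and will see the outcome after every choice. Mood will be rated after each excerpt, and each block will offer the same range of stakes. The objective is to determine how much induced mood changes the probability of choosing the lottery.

Rationale. The mood effect will be estimated by block. In mostly young adults doing compound generalization without feedback, repeated film clips continue to shift mood ratings while their effect on choices diminishes. Pooling three such blocks loses roughly a third to a half of the initial effect. Persistence with music, lotteries and feedback is an open question, so this study will measure it directly.

Coding. Lottery choices will be scored 1 and sure choices 0. Group will be 1 for happy, 0 for neutral and −1 for sad. Block will be 0, 1 or 2, placing the reference point immediately after the first excerpt.

Primary model. A mixed-effects logistic regression will include group, block and their interaction, with random intercepts and block slopes for participants. The group coefficient estimates the first-block effect. The interaction estimates the change per block, so the effect in any block is the group coefficient plus the block code times the interaction. Observed group differences will be plotted for all three blocks with confidence intervals.

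Mood ratings. Ratings will establish whether the music changes reported mood. They will not be used to justify pooling, because a renewed feeling does not demonstrate a renewed effect on decisions.

Computational model. The mood term in the choice model will be multiplied by λ^block, with λ estimated for each participant. This version will be compared with one fixing λ at 1, using a criterion that penalizes the extra parameter. Values below 1 describe fading, whatever its cause.

Schedule. Neither model prevents a decline, so pilot choices will be plotted by block before the schedule is fixed. Even spacing will be retained if differences are stable with adequate precision. If they fall, the untested option of concentrating critical lotteries after the first excerpt will be piloted against even spacing, followed by fresh lottery displays if it does not help.

Reporting. The first-block odds ratio will be the primary result, and conclusions about persistence will rest on the group-by-block interaction in choices.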